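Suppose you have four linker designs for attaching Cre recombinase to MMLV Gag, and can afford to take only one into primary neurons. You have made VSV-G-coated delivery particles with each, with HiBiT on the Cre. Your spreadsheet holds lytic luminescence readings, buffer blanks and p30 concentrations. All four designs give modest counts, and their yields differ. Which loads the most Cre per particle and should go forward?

Before you rank these designs, you need to know which ones show any Cre at all. Particles of this kind can produce lytic signal even when nothing in them is tagged. Subtract buffer and divide by p30, and a design that loads nothing may still earn a respectable score.

So go back to the bench and produce untagged Cre particles beside your candidates, about three independent batches, all concentrated alike. Measure their p30. Read everything together with buffer and standards, neat, at 1:10 and at 1:100, and keep the buffer-corrected values in the linear range.

For each candidate, multiply the untagged reading by the ratio of candidate p30 to untagged p30. Subtract that from the candidate's reading. Does the remainder exceed three standard deviations of the untagged batches at the same input? If so, convert it with the standard curve, divide by p30 and rank it. If not, Cre is undetected above particle background, and that design gets no score.

You may have no winner. If you do, check it by Cre immunoblot and protease protection, including untagged controls, before spending your neurons.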